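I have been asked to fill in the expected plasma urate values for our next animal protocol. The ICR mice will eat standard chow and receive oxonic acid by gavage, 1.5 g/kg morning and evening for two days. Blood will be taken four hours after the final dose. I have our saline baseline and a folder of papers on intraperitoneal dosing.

Ordinarily I would double or triple the baseline, following the injection papers, but this oral schedule seems to inhibit uricase incompletely. I will predict a treated-to-saline ratio near one. Adding 1.5 g/kg inosine per dose should give only about 120 µM. Inhibitor alone can work in Kunming mice at 250 mg/kg orally each day for a week, though with kidney injury. Because findings are sparse and vary by laboratory, I will pilot saline, each compound and the combination, sampling at one, two, four and eight hours.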